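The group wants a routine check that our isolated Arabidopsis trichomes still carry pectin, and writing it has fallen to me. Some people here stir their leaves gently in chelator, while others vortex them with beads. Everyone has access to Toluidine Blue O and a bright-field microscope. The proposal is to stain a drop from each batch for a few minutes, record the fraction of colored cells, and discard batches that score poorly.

How fast a trichome takes up this dye depends on how it left the leaf. Vortexed cells mostly turn pinkish purple within five minutes, but stirred cells should be allowed roughly an hour. The proposed check would therefore reject good batches, probably for having the least damaged walls.

My default will be at least one hour in the dark, using 20 µL of PBS-washed trichomes, transferred by cut tip, plus 20 µL of 0.02% (w/v) dye in water. People will mount in buffer and log positive, faint and unstained cells separately.

The evidence for that hour is only qualitative, and the damage explanation is an inference. Before fixing the routine, I will therefore sample both kinds of preparation at 5, 30, 60 and 120 minutes and settle on a shared time beyond which neither gains positives.

Each run gets a vortexed dye control and a Ruthenium Red aliquot. A batch will be flagged for chemical testing when Ruthenium Red and extended toluidine staining are both poor. I must also note that passing does not rule out partial pectin loss.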